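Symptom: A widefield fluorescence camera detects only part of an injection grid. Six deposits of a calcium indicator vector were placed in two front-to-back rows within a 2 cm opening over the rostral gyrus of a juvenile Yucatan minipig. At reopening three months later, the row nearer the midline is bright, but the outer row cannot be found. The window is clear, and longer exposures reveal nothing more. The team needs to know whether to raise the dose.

Look beneath the lateral bone edge before changing the dose. Align the original surgical photograph with the present vessel pattern, and follow the vessels that ran past the outer row until they meet the rim. Enlarge the opening laterally there, secure the protective disk again, and repeat the exposure. Judge expression only once the injected tissue is in view.

During months of growth, the skull remodels and its position relative to the brain changes. Cortex that was just inside the lateral edge can therefore lie under bone while the medial row remains exposed. A camera cannot see through thick pig skull, so a buried deposit looks like a failed one at any dose or exposure.

In subsequent animals, replace the grid with sites running front to back in the medial half, away from the sagittal sinus and its veins and with adequate optical clearance. This advice rests on limited observation, and the size of the shift is unknown. Log site-to-rim distances at injection and reopening to establish your own offset.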